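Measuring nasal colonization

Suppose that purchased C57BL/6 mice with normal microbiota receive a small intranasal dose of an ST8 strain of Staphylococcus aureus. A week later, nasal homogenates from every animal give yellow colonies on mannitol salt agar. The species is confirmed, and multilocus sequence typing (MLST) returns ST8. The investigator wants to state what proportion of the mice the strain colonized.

That proportion could still be zero. Purchased mice can already carry S. aureus, including ST8, and these residents may exclude the inoculum while keeping every culture positive. MLST reads only seven conserved genes and cannot separate two ST8 strains.

Culture nasal and fecal samples from each shipment before dosing, save any isolates, and separate carrier cages. Afterward, sequence the spa repeat region of several colonies per mouse, alongside the stock and residents. Count only animals yielding the inoculum's type. If residents share that type or baseline status is unknown, confirm by whole-genome comparison.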